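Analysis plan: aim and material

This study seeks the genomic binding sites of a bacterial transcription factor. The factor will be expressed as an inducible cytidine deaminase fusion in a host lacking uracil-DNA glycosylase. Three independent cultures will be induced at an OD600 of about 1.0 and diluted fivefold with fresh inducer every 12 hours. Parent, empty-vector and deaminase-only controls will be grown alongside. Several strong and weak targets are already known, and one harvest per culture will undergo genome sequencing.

The harvest time will be selected from measurements before any genomes are sequenced. We will not assume that inherited edits keep accumulating, because bulk editing can pass through an early maximum despite continued induction. Overgrowth by less edited cells is the suspected cause, although it has not been established.

Pellets will be banked every 12 hours through 72 hours. At each time, we will quantify the most edited base of every known target from Sanger traces and average across targets and cultures. The time with the highest mean will be selected, after checking that weak targets are detectable. If the traces are uninformative, we will default to 24 hours. We will neither fit a rising saturation curve nor treat a general late decrease as proof of construct failure.

Selected samples will be sequenced to about 100-fold depth. Candidates must show C-to-T or G-to-A changes in all three cultures and in no control. Motif searches will cover 100 bases either side of promoter edits, and binding assays will test new targets. Edit frequencies will not be interpreted as affinities.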